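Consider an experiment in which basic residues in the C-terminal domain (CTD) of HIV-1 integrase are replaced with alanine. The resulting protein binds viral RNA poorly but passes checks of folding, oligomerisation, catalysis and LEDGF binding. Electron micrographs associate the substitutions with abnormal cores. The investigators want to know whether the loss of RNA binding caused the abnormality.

Question 1. What do the controls leave unresolved?

They do not test other partners of the altered surface. The Rpt1 domain of host INI1/SMARCB1 depends on the same CTD residues as TAR RNA, and K264A/K266A and R269A/K273A each reduce both interactions to a similar degree. LEDGF uses a different site, so its binding can survive when INI1 binding is almost gone.

Question 2. What should the investigators add?

Above all, they should measure both interactions together. They first purify His-SUMO-tagged INI1 183–304, because 183–265 binds weakly despite containing Rpt1. They then run matched Alpha assays of GST-CTD with that fragment and with biotinylated TAR, choosing concentrations below saturation from wild-type titrations. The buffer should contain about 100 mM NaCl, as 500 mM suppresses RNA binding but leaves INI1 binding intact.

Retained binding for each partner equals (mutant − background)/(wild type − background). W235F provides a reference for keeping both partners, and W235E for losing both.

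Next they test competition in each direction on wild-type CTD and fit four-parameter dose-response curves. The IC50 values should be similar, although they are assay-dependent and are not affinities. An unrelated stem-loop should compete little. Last, they confirm with full-length integrase by pull-down or co-immunoprecipitation, and immunoblot equal amounts of virions for INI1.

Question 3. Which outcome would justify blaming RNA?

The mutant would have to lose RNA binding while holding INI1 binding near wild type, judged against replicates and W235F. None of the substitutions tested so far separates the two. A mutant that loses both shows only that the surface matters, so assigning the defect to RNA needs independent evidence. Eliminating INI1 is inconclusive because it hampers particle production. Further partners also remain possible, as W235E weakens SAP18 binding too.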